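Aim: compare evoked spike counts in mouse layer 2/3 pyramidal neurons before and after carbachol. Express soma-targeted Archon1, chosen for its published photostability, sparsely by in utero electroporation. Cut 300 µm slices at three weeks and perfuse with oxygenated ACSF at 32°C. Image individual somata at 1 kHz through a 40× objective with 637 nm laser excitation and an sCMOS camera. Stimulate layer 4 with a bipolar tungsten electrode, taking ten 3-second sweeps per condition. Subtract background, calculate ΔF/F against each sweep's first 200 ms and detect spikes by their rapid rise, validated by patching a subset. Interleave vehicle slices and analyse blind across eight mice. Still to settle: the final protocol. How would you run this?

The neuron's main burden here is the red light. Archon1 is dim and needs intense excitation, so local warming or photodamage could change excitability even while fluorescence looks stable. However, twenty 3-second sweeps add up to only a minute of recording exposure, with perfusion carrying heat away. Vehicle slices receive the same light, stimulation and waiting time, so cumulative damage or rundown should show up there too. Archon1 also passes very little photocurrent under red light, making direct optical stimulation unlikely.

Next, the cell spends minutes in carbachol, which may depolarise it and make it fire between stimuli. That could contaminate the first 200 ms, and normalising each sweep will hide any steady voltage shift. This would matter if you were measuring resting potential, but a modest baseline shift barely alters the fast upstroke you use for detection. Spikes may shrink during bursts, and 1 kHz sampling catches each in only a frame or two, but your patched subset is the right check on missed events. The prestimulus frames will also reveal any marked spontaneous firing.

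The input the cell receives may change as well, because muscarinic activation can reduce transmitter release while increasing postsynaptic excitability. Counts could therefore move either way. That is part of the effect you are asking about, and would mislead only if you attributed it solely to intrinsic excitability. Finally, sparse, soma-targeted expression limits contamination from neighbours, and mouse tissue normally supplies enough retinal without supplementation.

I would run this as planned. I am fairly confident that the vehicle slices and patch validation cover the main risks of drift and miscounting, and that comparing the before-and-after change between carbachol and vehicle will answer your question.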